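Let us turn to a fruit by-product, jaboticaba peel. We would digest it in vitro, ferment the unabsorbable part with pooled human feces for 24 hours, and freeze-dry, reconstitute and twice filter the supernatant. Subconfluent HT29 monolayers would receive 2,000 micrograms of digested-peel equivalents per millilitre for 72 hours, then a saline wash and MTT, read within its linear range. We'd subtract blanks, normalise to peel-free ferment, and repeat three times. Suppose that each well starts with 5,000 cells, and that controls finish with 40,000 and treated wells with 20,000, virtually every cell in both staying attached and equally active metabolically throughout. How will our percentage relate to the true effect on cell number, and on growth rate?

Your MTT ratio will track cell number provided that each cell makes the same amount of formazan and the wash removes no more cells from one group than the other. You have stipulated equal activity and attachment, and you are reading within the linear range.

A crude fecal ferment could be toxic and mimic slower proliferation. The peel-free control accounts for the shared fecal background, though it would not cancel toxicity from peel metabolites. However, halving the signal that way would require substantial cell loss or metabolic suppression, and your conditions exclude both.

Peel polyphenols can also reduce MTT directly, which would not cancel either, since the control lacks them. But the saline wash removes most of that material, and the residue would have to generate as much colour as 2,000 cells to shift your result by five points. That is unlikely, and a washed, cell-free well given peel ferment would check for carryover.

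You should therefore read about 50% of control, which correctly reflects the final cell number of 20,000 against 40,000. Growth rate falls by less. Controls complete three doublings in 72 hours and treated cells complete two, so the average exponential growth rate is 67% of control, a reduction of one third, and doubling time lengthens from 24 to 36 hours. Report the result as 50% fewer cells at 72 hours, and use the starting count to give the growth rate separately.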